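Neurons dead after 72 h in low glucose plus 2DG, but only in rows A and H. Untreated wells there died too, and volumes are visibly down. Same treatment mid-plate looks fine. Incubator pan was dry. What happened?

Almost certainly the outer wells evaporated. With the pan dry, the edge rows lost water fastest, which concentrated the salts and raised osmolality beyond what neurons tolerate. Untreated wells dying there while treated wells survived mid-plate means the treatment wasn't the cause. To confirm it, compare the osmolality of leftover edge, centre and fresh medium, or just measure the remaining volumes. A 20% loss raises osmolality by about 25%.

Refill the pan with sterile water, let the humidity recover overnight, and put someone on a weekly check. Next time, plate only the inner 60 wells, fill the perimeter with about 200 µL of sterile water or PBS, and spread conditions across positions. Keep the plate away from the door and fan. If volumes still drop, check the door seal and try a low-evaporation lid or a vented humidified box. Replace any measured loss with sterile water, since medium adds more salt.

For this plate, exclude rows A and H entirely, and check columns 1 and 12 and the next rows in. If the inner wells held their volume and have their own controls, treat them as provisional and repeat before relying on them. Check any other cultures that shared the incubator too.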